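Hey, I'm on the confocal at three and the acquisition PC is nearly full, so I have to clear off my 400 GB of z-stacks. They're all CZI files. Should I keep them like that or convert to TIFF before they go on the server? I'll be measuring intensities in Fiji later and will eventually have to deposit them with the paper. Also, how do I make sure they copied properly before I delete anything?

Keep them as CZI. Fiji opens them through Bio-Formats with the original pixel values and metadata, whereas TIFF export can rescale intensities or lose acquisition settings. The BioImage Archive accepts CZI, and you can make OME-TIFF copies later if the journal asks.

Start copying now, because 400 GB takes at least an hour over gigabit Ethernet, and verification can take as long again. Close the files in ZEN and copy whole folders without renaming anything, since some datasets span several files.

To confirm the copy, compare checksums, as matching sizes won't reveal corruption. The easiest way is TeraCopy or FastCopy with verification switched on. If you can't install software, copy with robocopy, then run PowerShell's Get-FileHash on both sets of files and compare the hashes. Once the file counts and hashes match, open a couple of stacks from the server in Fiji and scroll to the last slice. Check that the server is backed up, or make a second copy, before deleting.

If time gets tight, copy, verify and delete just enough for today's session, or use an external SSD if the facility allows it. Move the rest afterwards, since transfers during imaging can slow saving, and remember that the space only comes back once the files are out of the Recycle Bin.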